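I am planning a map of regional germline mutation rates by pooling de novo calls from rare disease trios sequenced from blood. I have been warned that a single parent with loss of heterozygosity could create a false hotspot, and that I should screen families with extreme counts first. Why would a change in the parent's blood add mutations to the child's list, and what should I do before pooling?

The caller treats parental blood as the inherited genotype. When most blood cells lose the transmitted allele, through deletion or copy-neutral loss, the parent appears to lack variants the child inherited. Hundreds of false calls then fall in one region, which your map would read as a hotspot.

Plot calls for each parental-age outlier. Within clusters, look for one parent with a reduced heterozygous-to-homozygous ratio and faint alternate reads. Treat clusters coinciding with that loss as probably inherited. Exclude those trios and poor-quality ones, refit the age model, and pool calls from the retained families.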